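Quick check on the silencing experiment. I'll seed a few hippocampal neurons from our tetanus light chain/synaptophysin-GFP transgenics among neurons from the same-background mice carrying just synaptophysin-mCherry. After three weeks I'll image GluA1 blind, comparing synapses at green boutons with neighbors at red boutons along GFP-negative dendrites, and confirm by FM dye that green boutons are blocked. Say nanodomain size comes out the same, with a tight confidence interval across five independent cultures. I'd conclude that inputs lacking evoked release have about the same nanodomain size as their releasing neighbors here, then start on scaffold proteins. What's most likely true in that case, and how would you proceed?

Equal sizes could mislead you if the two sets of boutons were less different than their colors suggest. Tetanus light chain stays within the neurons expressing it, so red neighbors should release normally, and your FM experiment tests the green ones directly. Giving the controls their own marker also keeps dim toxin boutons from being scored as active. A dendrite from a toxin neuron could look GFP-negative, since synaptophysin concentrates in axons, but with so few of those cells seeded, that should affect few pairs.

Could a real effect be erased by the biology? Sparse silencing should leave network activity largely intact, and comparing neighbors on one dendrite controls for cell-wide scaling. Residual spontaneous release or glutamate spillover might maintain the nanodomains, but you claim only that evoked release is missing, so either would be an explanation of your result. Some silenced contacts might have been eliminated over three weeks, but your statement concerns the inputs present in these cultures.

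That leaves the measurement. Nanodomains are roughly a hundred nanometers across or smaller, so diffraction-limited imaging would return the same size for both groups with excellent precision. I take it that you are using super-resolution, given that you are measuring them at all. With that, blind analysis and a tight interval across five cultures make a substantial hidden difference unlikely.

Most likely, then, GluA1 nanodomain size really is about the same with and without evoked release in this preparation, whether or not receptor number changes. I am fairly confident in the conclusion as you worded it. Report the interval as the bound on any difference and move on to the scaffolds.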